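A rice leaf soaked in ClearSee turns transparent, but its fluorescent reporter may fade too. Brief fixation possibly fails to secure the protein before clearing. Since some reporters survive much better than others, a bright signal from one says little about a dark result from another.

Macrophages harvested by long, warm Accutase digestion present a related difficulty. They are recovered alive, yet show less of the surface marker CD11b, probably because the enzymes cleave it. Both preparations achieve their stated purpose while erasing some of the evidence.

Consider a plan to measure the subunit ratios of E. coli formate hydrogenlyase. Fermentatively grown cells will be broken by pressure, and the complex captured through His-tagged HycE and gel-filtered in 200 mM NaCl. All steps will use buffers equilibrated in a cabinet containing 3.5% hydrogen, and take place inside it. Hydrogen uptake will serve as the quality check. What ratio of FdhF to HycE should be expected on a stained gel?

The quality check and the measurement concern different components. Processing removes vulnerable material preferentially, so a durable component is a poor witness for a fragile one. HycE resembles the reporter that survives, and the loosely attached FdhF resembles the one that fades. The ratio will understate association in the cell.

The size of the loss must be learned from the enzyme itself. Expect a ratio near zero alongside high activity, because purification under hydrogen leaves only traces of FdhF. The reason is uncertain, and the remedy differs from longer fixation or briefer digestion. Purify in air from lysis onward, which retains some FdhF although it damages the nickel-iron site and lowers hydrogen uptake roughly twentyfold. Pool fractions by co-elution of the 80 kDa band with the Hyc subunits, confirm its identity by mass spectrometry, and report the ratio, still below one, as that of the air-exposed preparation.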